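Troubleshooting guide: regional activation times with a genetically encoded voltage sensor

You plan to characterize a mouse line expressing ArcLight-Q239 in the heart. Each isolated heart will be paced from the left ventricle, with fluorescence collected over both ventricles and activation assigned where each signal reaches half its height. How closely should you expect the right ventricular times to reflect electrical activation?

An optical activation time depends on the shape of the upstroke as well as on when the tissue fires. Over the mouse right ventricle during left ventricular pacing, di-8-ANEPPS signals recorded through contact fibers often rise quickly and then climb slowly. The climb adds amplitude and postpones the halfway crossing. Such sites read about 2 ms late on average, and derivative timing roughly halves that error.

Expect late readings with ArcLight-Q239 too, but do not expect the same recovery. Up to 3 ms of lag remains even with derivative timing. A slow indicator can also blur the phases together, so a smooth trace does not clear a site.

1. Inspect the upstrokes and flag any with two visible phases.
2. Retime every site at the peak of its Savitzky–Golay derivative, keeping both maps.
3. Record unipolar electrograms at the same positions and time their steepest downstrokes.

Do not subtract a fixed lag. Describe a right ventricular delay of a few milliseconds as a conduction feature of the line only if the electrograms show it.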